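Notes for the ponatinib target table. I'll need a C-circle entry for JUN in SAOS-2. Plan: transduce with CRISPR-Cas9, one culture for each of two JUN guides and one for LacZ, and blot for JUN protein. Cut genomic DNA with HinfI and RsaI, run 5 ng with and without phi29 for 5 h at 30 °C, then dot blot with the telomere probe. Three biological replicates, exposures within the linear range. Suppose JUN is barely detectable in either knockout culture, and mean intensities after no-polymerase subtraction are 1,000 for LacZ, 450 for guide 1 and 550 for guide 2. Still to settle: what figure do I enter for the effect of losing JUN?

The useful detail is that two separate guides give nearly the same result: 45% and 55% of the LacZ signal. That matters because Cas9 can cut unintended sites, and with a single guide I couldn't tell loss of JUN from damage to some other gene. Off-target sites depend on guide sequence, though. To explain these numbers, both guides would have to hit other genes that happen to support C-circle formation, and to a similar degree. That is unlikely, particularly with the blot confirming that both remove JUN.

Could cutting itself be responsible, given that the LacZ guide has no genomic target? A break at one locus is a brief insult, largely resolved by the time the protein has disappeared, and is a poor candidate for halving C-circles across a culture. Transduction and Cas9 expression are shared by all three cultures. I can attribute the drop to loss of JUN.

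Background is already subtracted and the exposures are linear, so the ratios can be used directly. Guide 1 gives 450/1,000 = 0.45, a 55% reduction. Guide 2 gives 550/1,000 = 0.55, a 45% reduction. Their mean is 0.50, and the gap between them is unremarkable for a dot blot.

Table entry: JUN knockout in SAOS-2 reduces C-circles by about 50% relative to the LacZ control (guide 1, 55% reduction; guide 2, 45% reduction; three biological replicates).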